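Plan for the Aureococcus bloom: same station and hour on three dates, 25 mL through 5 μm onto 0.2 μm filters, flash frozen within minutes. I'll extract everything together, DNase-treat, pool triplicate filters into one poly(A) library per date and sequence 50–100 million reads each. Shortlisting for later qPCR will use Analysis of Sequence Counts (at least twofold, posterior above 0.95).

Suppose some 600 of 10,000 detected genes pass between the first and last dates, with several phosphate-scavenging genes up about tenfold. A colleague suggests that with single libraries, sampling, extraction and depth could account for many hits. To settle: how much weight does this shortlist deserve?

Let's take your colleague's three sources of noise and ask whether each could reach twofold. Depth differs by at most twofold between libraries, and Analysis of Sequence Counts works on proportions and shrinks poorly supported changes. If a gene has 200 reads, counting error is roughly 7%, so we would need an extraordinary fluctuation to double it.

Next we have sampling and extraction. At bloom density, each filter holds millions of cells, and pooling three averages out filter differences. Matching the hour limits daily rhythms, while quick freezing and joint extraction limit handling differences. We might expect residual variation of roughly tens of percent for well-covered genes. That could tip borderline genes over the threshold, but would hardly create 600 hits or raise several functionally related genes tenfold.

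What we cannot measure is variation between water patches or neighbouring days. The posterior therefore describes these particular samples, and does not establish a bay-wide trend or its cause. That limits interpretation, but matters little for choosing candidates.

We can give the shortlist substantial weight for its intended purpose. Most hits should be real differences between the sampled dates, with the phosphate-scavenging genes strongest and those near twofold weakest. We should normalise to Aureococcus-mapped reads so that changing cell abundance does not masquerade as regulation, keep some RNA from each filter, and proceed to qPCR. Greater phosphorus stress on the last date is the sensible working hypothesis.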